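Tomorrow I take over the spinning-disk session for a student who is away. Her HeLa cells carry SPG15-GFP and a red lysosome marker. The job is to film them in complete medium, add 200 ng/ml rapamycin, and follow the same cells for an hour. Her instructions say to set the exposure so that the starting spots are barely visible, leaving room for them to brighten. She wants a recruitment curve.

I expect this curve to go down. Starvation frees lysosomes of mTORC1 and brings SPG15 in, but rapamycin holds mTORC1 there, possibly crowding SPG15 out. Within the hour, the spots should fade below their fed starting level, and her exposure would hide that.

I'll make the initial spots clearly measurable, count them at a constant threshold, and keep following cells that reach zero. A vehicle movie will control for bleaching, and a starved dish should show the rise. Afterwards I'll fix and stain mTOR to check where it ended up.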